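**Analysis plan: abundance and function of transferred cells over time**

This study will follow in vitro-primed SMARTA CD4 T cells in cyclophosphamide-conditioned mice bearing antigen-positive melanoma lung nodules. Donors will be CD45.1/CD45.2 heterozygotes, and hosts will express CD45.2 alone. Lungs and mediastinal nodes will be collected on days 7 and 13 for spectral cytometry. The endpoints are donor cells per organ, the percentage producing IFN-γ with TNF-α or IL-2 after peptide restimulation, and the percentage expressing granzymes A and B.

A substantial share of donors in such samples are CD4-negative one week after transfer, particularly in the lung. These cells are less often polyfunctional at that point and more often granzyme-positive near two weeks. A parent CD4 gate would consequently bias counts and granzyme frequencies downward and cytokine co-production upward.

**Donor definition.** The denominator will be all live CD45.1-positive singlets, with the threshold taken from hosts receiving no transfer. Harvested cells will not undergo CD4 enrichment. CD4 status will be assigned afterwards, with proportions measured in unstimulated aliquots for each organ and day.

**Controls.** We will record inoculum purity and CD4 expression, and compare CD4 staining on splenocytes with and without digestion. Negative donors will be checked for TCRβ, peptide responsiveness, intracellular CD4 and absence of CD8, B-cell, NK, myeloid and erythroid markers. These controls cannot separate CD4 loss from outgrowth of cells already in the inoculum, so we will make no claim about origin.

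**Reporting.** Each endpoint will be given for total donors as the primary result, with CD4-positive and CD4-negative values beside it.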